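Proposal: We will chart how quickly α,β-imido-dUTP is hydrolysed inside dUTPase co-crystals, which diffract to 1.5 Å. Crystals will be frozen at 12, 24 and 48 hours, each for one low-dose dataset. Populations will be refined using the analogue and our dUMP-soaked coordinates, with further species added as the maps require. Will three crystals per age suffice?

Review: Radiation damage might mimic a time course, but one low-dose dataset per crystal answers that worry. My concern is that populations are free while each species' geometry is dictated. Whatever is dictated wrongly gets paid for by whatever can move. When brain-slab photographs are matched to MRI, the hemispheres have probably slipped during cutting, and limiting the depth adjustment produces false sideways warping.

Your dictated element is soaked dUMP, whose phosphate relaxes in at least one dUTPase. Product made within that enzyme's crystals keeps its inverted pose, with the new oxygen on the attack axis, and yours may do the same. That unmodelled oxygen would invite you to assign part of the product population to a pentacovalent intermediate, in every replicate alike.

Before adding replicates, reserve co-crystals from the same drops as your product reference. Age them beyond four days without fresh analogue, and collect several ages. Require omit maps with clear monophosphate and no β- or γ-phosphate, and build the pose from that density. Then refine substrate at q and this product at 1 − q, estimating q from the leaving group.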